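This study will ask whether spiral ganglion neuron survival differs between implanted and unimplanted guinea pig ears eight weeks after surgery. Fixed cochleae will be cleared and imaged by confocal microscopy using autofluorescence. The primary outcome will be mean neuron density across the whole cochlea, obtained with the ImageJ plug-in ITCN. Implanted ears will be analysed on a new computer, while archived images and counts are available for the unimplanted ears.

Neuron counts from such images depend on which ITCN download produces them. The ImageJ-website version, with no threshold setting, exceeds manual counts by roughly 60% on average, whereas the UC Santa Barbara version at 0.1 approximates them over the whole cochlea. Inflated control counts could therefore mimic an implant-related loss.

As to the cause, the former probably operates at a threshold of 0.0, although other processing differences are possible. Nothing in this plan depends on resolving that.

Implanted ears will be counted with the Santa Barbara version, identified by its threshold field, at 0.1. Before any group comparison, we will establish the version and threshold behind the archived counts. Those made the same way will enter unchanged, and all others will be recounted from the images.

Running both groups through the overcounting version would not guarantee that the error cancels, because an equal excess in healthy and damaged tissue is not established. The primary comparison will therefore use only Santa Barbara counts at 0.1, with both details stated in the report.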